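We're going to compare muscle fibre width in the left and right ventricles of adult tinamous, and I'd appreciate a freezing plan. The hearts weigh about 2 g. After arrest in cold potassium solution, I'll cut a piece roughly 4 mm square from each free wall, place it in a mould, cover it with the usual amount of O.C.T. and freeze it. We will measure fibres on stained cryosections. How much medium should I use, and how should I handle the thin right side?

Cutting back the O.C.T. to protect the right wall would be a mistake here, and could leave your tissue poorly supported at the blade. Rupture is a concern when an intact bird heart is frozen with a full predicted stroke volume inside each ventricle. For that preparation, the starting fill is half, about 0.18 mL per ventricle for a heart the size of yours. You are freezing excised pieces with medium around them, so there is no chamber to fill and stroke volume has no bearing on the amount.

Blot each piece gently and set it on a thin bed of O.C.T. in a labelled mould. Keep the right wall sample flat and unfolded, and orient both samples so that the fibres you want will be cut across. Take them from matching positions in every heart.

Add enough medium to cover the tissue completely, and move any bubbles away from it. Then freeze by your normal method, let the blocks reach cryostat temperature, and section and stain both sides alike.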